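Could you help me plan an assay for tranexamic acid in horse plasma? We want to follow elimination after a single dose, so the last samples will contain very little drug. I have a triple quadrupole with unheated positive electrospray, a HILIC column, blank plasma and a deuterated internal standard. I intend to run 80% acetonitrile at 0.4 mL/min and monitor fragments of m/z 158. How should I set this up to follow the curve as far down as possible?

Settle the precursor before optimizing any fragments. Under these conditions, tranexamic acid appears mainly as its acetonitrile adduct, [M+ACN+H]⁺, at m/z 199. Faster flow and more acetonitrile both reduce the share of [M+H]⁺. At your settings, expect m/z 158 to be under a hundredth of the adduct, so your plan would miss nearly all the signal.

1. Inject a standard through the column in full scan at your working settings. Look for an ion that co-elutes with [M+H]⁺ and lies 41 units above it. This shows the balance on your own instrument. Don't substitute flow injection, which overstates the ratio of [M+H]⁺ to adduct by up to twofold.

2. Adjust flow and gas while recording the absolute intensities of both ions. A working starting point is 75% acetonitrile and 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min, with nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Extra drying gas and a hotter line recover some [M+H]⁺, but the adduct still dominates.

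3. If the adduct is large, set up 199.3 → 95.1 for quantification and 199.3 → 123.2 for confirmation. Calibrate on area ratios to the adduct of your deuterated standard. Don't count on this approach without the labeled standard.

4. Spike blank horse plasma at the low levels you expect in the last samples. Measure it with both precursors in one batch, and compare signal-to-noise, accuracy and precision.

5. Calibrate down to the lowest level you need and verify accuracy there. The adduct's quantification limit may be about sixfold lower, but that figure rests only on separately made signal-to-noise estimates. Well above the limit, both ions give the same concentrations.

Keep m/z 158 if the scan shows little or no adduct. Otherwise, run the horse samples with the precursor that performs better in the low spikes.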